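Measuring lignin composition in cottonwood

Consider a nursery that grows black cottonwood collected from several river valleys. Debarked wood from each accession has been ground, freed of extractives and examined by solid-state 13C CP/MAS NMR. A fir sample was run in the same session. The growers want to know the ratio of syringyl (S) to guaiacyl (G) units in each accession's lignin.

These spectra arise when protons pass polarization to nearby carbons, each of which resonates according to its chemical surroundings. S carbons 3 and 5 appear near 153 ppm, while G carbons 3 and 4 appear near 148.5 and 146.5 ppm. In solid wood, the lines are broad and merge.

Because fir lignin is almost entirely G, it is tempting to scale its spectrum to the 148 ppm shoulder, subtract, and treat the remainder as S. However, softwood carries a shoulder near 153 ppm that hardwood G apparently does not match, so real S is probably removed too. Rankings largely survive, but ratios fall by about half and their range shrinks. Constrained fitting comes much closer to HSQC NMR and pyrolysis mass spectrometry.

1. Build a model containing the three peaks and any neighbors that reach into the fitting window.
2. Start with pseudo-Voigt shapes, 90% Gaussian and 10% Lorentzian. Take positions and widths from two-dimensional carbon correlation spectra of 13C-enriched wood if possible. Estimating widths from the fir and the most S-rich accession is a reasonable but untested fallback.
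3. Fit a representative spectrum, allowing about 0.1 ppm of movement and small adjustments to widths and shapes.
4. Lock these parameters and fit every accession with amplitudes alone free. This is the crucial constraint, as it stops peaks from drifting or broadening into one another.
5. From the areas, compute S/G = A(153)/[A(148.5) + A(146.5)]. No carbon-count correction is needed.
6. Repeat everything about seven times, varying the initial Gaussian fraction from 90% to 10%. Report the mean and standard deviation. Expect a deviation around 0.1–0.2, which describes fitting sensitivity rather than accuracy.

Equal S and G response is reasonable at 50 MHz with spinning near 7 kHz and a 2 ms ramped contact. At higher fields or speeds, verify it or use multiCP. Findings vary between laboratories, so inspect residuals at both extremes and compare several accessions with HSQC, which is itself only semi-quantitative.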